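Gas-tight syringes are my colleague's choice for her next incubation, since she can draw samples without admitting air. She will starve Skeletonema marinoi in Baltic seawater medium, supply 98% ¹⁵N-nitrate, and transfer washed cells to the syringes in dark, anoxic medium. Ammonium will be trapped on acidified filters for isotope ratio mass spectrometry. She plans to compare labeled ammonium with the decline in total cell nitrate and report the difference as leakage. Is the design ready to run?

The syringes are fine, but the subtraction would count converted nitrate as leaked. Starving and reloading this diatom can leave its store only about half labeled. Ammonium made from that store is similarly diluted, so even complete conversion could look like 50% leakage, however precise the spectrometer.

She needs three extra samples at time zero. She should wash the cells in nitrate-free NaCl solution of matching salinity, centrifuge them and freeze the pellets at -20°C. Total stored nitrate is then measured with a NOx analyzer, and stored ¹⁵N-nitrate with the cadmium/sulfamic acid assay, alongside a standard of known enrichment. Labeled nitrate divided by total nitrate gives the fraction f.

Ammonium formed from the store equals the tracer ¹⁵N in ammonium divided by f. Her nitrate time course can support holding f constant by showing that the cells do not refill. Dark, anoxic diatom budgets come close to closure with this correction.

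My recommendation is to add the three pellets, run triplicate syringes, and divide by f before subtracting products from nitrate lost.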